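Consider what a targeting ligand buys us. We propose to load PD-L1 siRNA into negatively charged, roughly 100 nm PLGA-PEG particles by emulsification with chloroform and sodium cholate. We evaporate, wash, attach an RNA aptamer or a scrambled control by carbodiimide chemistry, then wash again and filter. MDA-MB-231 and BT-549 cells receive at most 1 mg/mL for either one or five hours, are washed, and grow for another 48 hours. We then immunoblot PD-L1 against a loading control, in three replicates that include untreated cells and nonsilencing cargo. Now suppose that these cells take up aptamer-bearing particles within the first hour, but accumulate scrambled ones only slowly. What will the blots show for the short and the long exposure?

A negatively charged, PEG-coated particle sticks poorly to cells and enters mainly by slow, nonspecific endocytosis. An aptamer lets it bind a receptor and enter quickly. Washing ends the supply, so exposure time sets the dose inside the cells, and the following 48 hours allow siRNA release, mRNA cleavage and turnover of existing PD-L1.

We might ask whether the particles or aptamer could harm the cells enough to lower PD-L1 by themselves. That is unlikely here. PLGA-PEG is generally well tolerated at up to 1 mg/mL for a few hours, and evaporation and repeated washing remove nearly all the chloroform, cholate and coupling reagents. Both formulations share the same carrier, we normalise to a loading control, and any effect of the delivery vehicle would also appear with nonsilencing cargo. We can therefore attribute selective loss of PD-L1 to the siRNA.

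After the one-hour exposure, we expect a clearly weaker PD-L1 band with aptamer-bearing particles, while the scrambled lane stays close to untreated. After five hours, targeted knockdown should be as deep or deeper, but scrambled particles will probably have accumulated enough to give some silencing too, narrowing the gap if the targeted effect has neared its ceiling. Nonsilencing lanes should resemble untreated ones at both times, and both cell lines should follow this pattern, though the depth may differ. What the ligand buys us is an effective dose from a brief contact.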